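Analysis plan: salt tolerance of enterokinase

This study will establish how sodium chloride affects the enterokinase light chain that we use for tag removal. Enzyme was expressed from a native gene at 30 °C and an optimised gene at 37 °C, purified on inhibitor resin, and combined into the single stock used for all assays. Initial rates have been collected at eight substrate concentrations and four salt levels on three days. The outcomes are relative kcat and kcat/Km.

We will fit the Michaelis–Menten equation to each curve, divide Vmax by enzyme concentration, and express both outcomes relative to that day's lowest-salt value. Confidence intervals will reflect variation among days.

Gene version and culture temperature can alter this enzyme's apparent kcat severalfold, which confounds comparisons between separately produced samples, such as a mutant and its parent. Here every well receives the same stock, so production history is identical across treatments. No further expression work is required, and differences will be assigned to salt. Absolute constants will be labelled as apparent values for this stock.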